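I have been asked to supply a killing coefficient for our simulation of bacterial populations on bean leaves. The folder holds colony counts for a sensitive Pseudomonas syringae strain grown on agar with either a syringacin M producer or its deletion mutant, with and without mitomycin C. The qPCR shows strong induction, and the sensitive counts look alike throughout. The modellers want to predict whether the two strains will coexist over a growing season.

These counts would give me a coefficient of zero, but every culture stayed moist, and leaves do not. The qPCR only tells me that the gene was transcribed. Syringacin M has no known dedicated lysis gene, so the protein probably never got out. Drying frees it, and the effect shows once the survivors grow again. I need counts from a mixture that has been through that cycle before I fit anything.

I will wash overnight cultures, set them to OD600 0.01 and pair the sensitive strain 1:1 with the producer and, separately, with the mutant. Each 6 mm filter disc gets 5 µL and sits on King's B topped with 0.5% agar containing 1 mM CaCl₂, since calcium helps activity.

After 16 hours at 28°C comes the part that the old design lacked. I will put the discs in an empty, open dish and seal it in a container with saturated MgCl₂, about 33% humidity, for 4 hours at room temperature. Some discs of each mixture stay undried. The dried ones go onto fresh calcium overlays at 28°C until hour 48 from spotting. I must not rinse them, or I could lose the freed protein.

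I will count both strains selectively at the end, and on spare discs just before and after drying. Producers should drop about a hundredfold and recover as well as the mutant does. If the drop is far off, I will adjust the drying time.

My measure is log10(sensitive CFU with mutant / sensitive CFU with producer). Comparing only dry with moist would credit desiccation deaths to the bacteriocin. If I still get zero, I will immunoblot cell-free washes from dried and undried discs for tagged protein.

The modellers will get separate values for moist growth and for one drying cycle. I will mark both as provisional, because support for this mechanism comes from a single strain pair and does not extend to whole plants.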